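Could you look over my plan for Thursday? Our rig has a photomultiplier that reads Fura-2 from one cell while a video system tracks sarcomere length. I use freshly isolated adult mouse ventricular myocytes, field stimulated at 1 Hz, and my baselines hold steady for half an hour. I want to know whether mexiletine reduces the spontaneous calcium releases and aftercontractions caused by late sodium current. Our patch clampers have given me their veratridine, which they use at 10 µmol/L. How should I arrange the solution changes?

Borrowing the patch-clamp concentration is customary, but it will probably drive your cells into irreversible hypercontracture, leaving mexiletine nothing to rescue. Your colleagues control voltage and dialyze sodium. Your intact cells gain sodium with each beat, and sodium/calcium exchange converts that gain into calcium loading, so you may need hundreds of times less.

Spend the morning finding the dose. Start near 20 nmol/L on cells with no spontaneous activity, and expect extra transients within minutes. Go lower if resting sarcomere length keeps shrinking, or slightly higher if beating stays regular. Keep a concentration that sustains events in cells that survive a full run. The starting figure has limited support, so let this pilot decide.

Then record baseline, veratridine, veratridine with mexiletine, and veratridine again, giving each over two minutes. Count calcium peaks unmatched to stimulus markers throughout each final 50 seconds. Suppression is 1 − (mean count with mexiletine)/(mean count in veratridine alone). Events should rebound when mexiletine leaves. Also check whether mexiletine alone alters normal transients.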